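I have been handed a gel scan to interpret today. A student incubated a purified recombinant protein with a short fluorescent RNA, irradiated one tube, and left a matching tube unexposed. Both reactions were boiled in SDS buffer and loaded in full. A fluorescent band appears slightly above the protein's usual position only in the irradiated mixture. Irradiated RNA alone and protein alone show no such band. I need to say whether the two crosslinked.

Is the unexposed tube a fair control? I would doubt it after Trizol enrichment, where crosslinked complexes increase free protein recovery and labeled samples need pooling beforehand. Here, everything went onto the gel, so no extraction could favor either tube. The fluorescence also tracks RNA, which free protein lacks.

I will compare the lanes as usual, check loading with a protein stain, and quantify the band after background subtraction. I can report UV-dependent crosslinking in vitro, while leaving specificity and binding inside cells as separate questions.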